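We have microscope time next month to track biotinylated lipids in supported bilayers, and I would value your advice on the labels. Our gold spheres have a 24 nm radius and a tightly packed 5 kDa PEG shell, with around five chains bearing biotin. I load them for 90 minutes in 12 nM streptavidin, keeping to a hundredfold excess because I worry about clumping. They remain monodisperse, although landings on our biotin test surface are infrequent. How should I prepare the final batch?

Rebuild the shell so that the biotin sticks out, using 5 kDa tethers among 3 kDa filler chains. Your uniform shell screens its own end groups, and streptavidin may bind them at only 10²–10³ M⁻¹s⁻¹. For your incubation, f = 1 − exp(−kCt) predicts roughly 0.03–0.3 proteins across five sites. Most labels would have none, which would explain the scarce landings.

Next, split the new gold among 12, 120 and 1,200 nM streptavidin. Introduce it slowly into the stirred protein. With that order of mixing, a larger excess should not worsen clumping.

Wash each portion and your old batch, equalise their concentrations, and record early landing rates against a blocked-surface blank. The top two concentrations should nearly agree; if they do not, go higher. Verify that delivery to the surface is not setting the rate.

Relative to that saturated sample, a corrected rate ratio r implies at most about 5r proteins per label and an empty share of at least exp(−5r). These are indirect estimates that assume proportional capture, so choose the final recipe from the measured rates.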